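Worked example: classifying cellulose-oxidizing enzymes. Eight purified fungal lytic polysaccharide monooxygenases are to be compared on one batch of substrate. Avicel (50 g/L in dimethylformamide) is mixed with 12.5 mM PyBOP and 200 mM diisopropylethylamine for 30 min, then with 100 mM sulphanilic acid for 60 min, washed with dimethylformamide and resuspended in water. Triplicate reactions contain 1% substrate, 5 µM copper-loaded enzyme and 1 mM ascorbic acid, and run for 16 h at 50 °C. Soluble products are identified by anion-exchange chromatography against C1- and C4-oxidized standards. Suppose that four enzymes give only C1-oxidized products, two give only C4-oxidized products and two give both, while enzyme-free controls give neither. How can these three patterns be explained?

The Avicel has been chemically treated, which could matter if its binding faces were extensively altered. However, PyBOP couples sulphanilic acid to carboxyl groups, which are sparse in Avicel, leaving nearly all the surface unchanged. All eight enzymes also receive the same batch, and it supports both kinds of oxidation, so blocking does not explain their differences.

The patterns reflect each enzyme's regioselectivity, set by how its binding surface positions the copper over the glycosidic bond. Four attack C1, giving lactones that hydrolyse to aldonic acids. Two attack C4, giving ketoaldoses that hydrate to gem-diols. Two bind in ways that allow either attack. The negative controls confirm that the products require enzyme.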